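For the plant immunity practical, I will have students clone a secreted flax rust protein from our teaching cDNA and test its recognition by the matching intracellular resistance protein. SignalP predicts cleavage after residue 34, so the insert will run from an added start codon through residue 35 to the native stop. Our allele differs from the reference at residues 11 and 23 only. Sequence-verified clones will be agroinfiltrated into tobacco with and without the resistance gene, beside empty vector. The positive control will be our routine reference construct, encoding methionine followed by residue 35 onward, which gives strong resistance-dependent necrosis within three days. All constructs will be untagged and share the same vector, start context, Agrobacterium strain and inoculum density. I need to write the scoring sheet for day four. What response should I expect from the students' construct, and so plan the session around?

Residues 11 and 23 both lie within the first 34 amino acids, which the students will leave out of their insert. Their construct therefore encodes methionine followed by residue 35 onward, and over that stretch our allele matches the reference. They will be making exactly the same protein as my positive control.

That settles most of what could otherwise worry me. SignalP might have misplaced the cleavage site by a few residues, but the control begins at the same position and is recognised strongly, so this boundary works whether or not the fungus uses it. Without a signal peptide, the protein should stay inside the plant cell, where the resistance protein can meet it. Any effect of the added methionine on processing or stability is shared with the control, and neither protein has a tag to interfere with recognition.

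Could the students' version be made in smaller amounts? The vector, start context, Agrobacterium strain and inoculum density all match. There may be synonymous differences between the coding sequences, but these are unlikely to abolish a strong response, and sequence verification will exclude PCR errors and frameshifts. Scoring on day four also allows a day beyond what the control normally needs.

The remaining variation belongs to the leaves and the students' hands. A poorly infiltrated patch may respond weakly, and a syringe can leave a wound that resembles a little necrosis. The planned controls already cover this, since the reference shows whether the plants can respond, empty vector shows the damage from infiltration, and omitting the resistance gene shows whether cell death depends on it.

I can be about as confident as a class practical allows, and I will run it unchanged. The sheet will give the expected day-four result as strong necrosis where the students' construct and the resistance gene are together, comparable to the positive control, with no necrosis beyond the syringe mark for the construct alone or for empty vector.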